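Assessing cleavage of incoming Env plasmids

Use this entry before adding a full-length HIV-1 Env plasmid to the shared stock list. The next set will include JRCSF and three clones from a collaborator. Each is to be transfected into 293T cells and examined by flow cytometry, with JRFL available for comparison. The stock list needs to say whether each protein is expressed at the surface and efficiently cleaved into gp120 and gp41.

Never list an Env as uncleaved just because VRC01 stains it weakly. On transfected 293T cells, JRCSF shows good expression and behaves as efficiently cleaved, but gives hardly any signal with VRC01 or b12. Both antibodies still neutralize its pseudovirus.

1. Transfect JRFL and a mock sample alongside the new plasmids. These supply a cleaved reference and the background level.
2. Stain with VRC01, F105, PGT151 and 2G12. Use PGT121 as the marker if the isolate carries its epitope but lacks that of 2G12, since a marker must be able to bind.
3. Read expression from the marker. It binds outside the CD4 binding site, while VRC01 would make JRCSF look scarce.
4. Inspect VRC01 before calculating anything. If it is strong, VRC01/F105 is a reasonable screen. If it is weak, keep the Env as a candidate, because a ratio of near-background signals is uninformative.
5. For those candidates, record PGT151/marker and F105/marker in separate columns. PGT151 binding depends on cleavage and F105 is non-neutralizing, so strong PGT151 with weak F105 supports cleavage indirectly. Expect modest differences, as blocking cleavage in JRCSF removes only about half the PGT151 signal and roughly doubles non-neutralizing binding.
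6. Compare with JRFL. Matching 2G12, matching PGT151 and low F105, together with far less VRC01, suggest that the usual ratio is misleading. How well these readouts apply beyond JRCSF isn't established, so note the evidence beside each new clone.
7. If you confirm cleavage by immunoprecipitation, process mock-transfected cells too. With wild-type JRCSF, 2G12 pull-downs can contain a nonspecific band near gp120.
8. If a user needs JRCSF to stain with VRC01 or b12, replace asparagine 197 with aspartate. This restores binding with similar expression, probably by removing a glycan that obstructs access.

Complete the stock entry for each VRC01-dim Env from its marker signal and the two columns in step 5.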